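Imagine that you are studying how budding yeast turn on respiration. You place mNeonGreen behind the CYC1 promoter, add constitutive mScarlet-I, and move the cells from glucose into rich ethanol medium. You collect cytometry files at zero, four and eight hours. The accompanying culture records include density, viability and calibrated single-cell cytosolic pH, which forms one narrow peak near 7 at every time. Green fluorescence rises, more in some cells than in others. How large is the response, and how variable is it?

A move out of glucose should make you pause when you see these two proteins. In carbon-free or minimal ethanol medium, a portion of the cells can acidify sharply. Their mNeonGreen fades while their mScarlet-I holds up, and you get a low-ratio population that has nothing to do with the promoter. There, you would read the promoter with mScarlet-I and normalize to forward scatter.

Now, what do our records say? The pH is uniform and close to 7 at every time point. That is plausible for the first eight hours in rich ethanol medium, and we have the measurement in hand. The share of a protein that fluoresces is roughly 1 / (1 + 10^(pKa − pH)). With the reported yeast values of 5.4 for green and 4.0 for red, both come out above 95%. Neither color is being appreciably quenched, so we proceed with ordinary two-color normalization.

First, select single cells without buds, and apply that gate to all three samples. Second, correct for spillover with single-color strains, and subtract autofluorescence using unlabeled cells that went through the same change of medium. Third, divide each cell's green signal by its red signal. This allows for the fact that some cells make more of every protein.

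Fourth, find the median ratio at each time and divide it by the median at time zero. That gives you the fold response relative to the reference promoter. Fifth, show the full distributions, and summarize their width with something like the interquartile range divided by the median. Finally, repeat with independent cultures so that you can put an uncertainty on both quantities.

You may read the rise, and any spread beyond measurement noise, as differences in expression. Should you later change to minimal medium or run much longer, look at the pH again. For today's samples, the ratio answers the question.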